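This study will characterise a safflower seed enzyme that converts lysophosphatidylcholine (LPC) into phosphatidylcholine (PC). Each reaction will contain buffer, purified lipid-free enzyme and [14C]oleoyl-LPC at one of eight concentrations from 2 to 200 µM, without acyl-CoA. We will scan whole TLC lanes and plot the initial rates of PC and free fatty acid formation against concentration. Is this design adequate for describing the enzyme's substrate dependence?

The design is adequate. Keeping added LPC near the endogenous level matters in safflower microsomes given no acyl-CoA, where limited evidence indicates that a large excess can favour free fatty acid and conceal transacylation. Our enzyme is purified and carries no lipid, so there is no pool to match. Any change in products with concentration will appear in the curves themselves, and whole-lane scans will reveal other labelled products. We will therefore run the ordinary titration, subtract enzyme-free blanks and report both initial rates across all eight concentrations.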